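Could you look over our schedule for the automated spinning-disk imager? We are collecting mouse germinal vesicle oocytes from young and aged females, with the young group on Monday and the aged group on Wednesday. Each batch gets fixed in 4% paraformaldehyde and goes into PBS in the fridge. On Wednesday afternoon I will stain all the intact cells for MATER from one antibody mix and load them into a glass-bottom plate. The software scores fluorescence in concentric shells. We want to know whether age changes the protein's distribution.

Stain each batch on its collection day, with one hour of primary antibody at room temperature. After paraformaldehyde fixation, lattice proteins such as MATER can develop a false cortical ring just from waiting overnight in buffer. Only your young oocytes would wait, so storage could masquerade as an age effect. An overnight primary incubation would risk rings in both groups.

Fix for 30 minutes, wash, and permeabilize for 30 minutes in 0.5% Triton X-100. Give three five-minute washes in PBS with 1% BSA and 0.5% normal serum, then apply the primary. Wash, apply secondary for an hour at room temperature, wash, and image with identical settings. If the instrument is busy, the cells can wait overnight at 4 °C once primary staining is finished.

Have the software divide mean cortical by mean interior intensity on unsaturated equatorial planes, with the nucleus masked. Expect roughly one.

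Laboratories report mixed results on this, so hold some spare oocytes overnight before staining and see whether their ratio rises. Confirm any cortical enrichment in sections before attributing it to age.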